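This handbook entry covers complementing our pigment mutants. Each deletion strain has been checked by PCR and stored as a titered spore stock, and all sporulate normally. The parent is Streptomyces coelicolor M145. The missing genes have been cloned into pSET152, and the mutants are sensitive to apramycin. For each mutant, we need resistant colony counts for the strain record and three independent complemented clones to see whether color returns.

Resistant colonies arise when E. coli passes the plasmid to a germinating spore, the plasmid integrates, and the recipient grows through the antibiotic overlay. Counts therefore depend on mating conditions as well as on the strain. With an untested isolate, soy flour mannitol agar (SFM) may yield none, so casein starch agar and a second donor belong in the first attempt. Our mutants derive from M145, for which conjugation on SFM is well established. Follow the standard procedure.

1. Grow ET12567/pUZ8002 carrying the construct to mid-log phase under selection. S. coelicolor restricts methylated DNA, so this nonmethylating donor is the right one.
2. Wash the cells twice in plain broth, because leftover antibiotics would inhibit the recipient.
3. Heat about 10⁸ spores in 2×YT broth at 50 °C for ten minutes to encourage germination. Let them cool so that they do not harm the donor.
4. Mix with about 10⁸ donor cells and spread on SFM with 10 mM MgCl₂, which improves recovery. Plate dilutions too, so that colonies can be counted.
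5. Set up a plasmid-free donor mating to reveal failed selection, and an empty-vector mating to provide the comparison strain for color.
6. Incubate at 30 °C for 16–20 hours to allow transfer and expression of resistance.
7. Overlay each plate with 1 mL of water containing 0.5 mg nalidixic acid and 1 mg apramycin. The first suppresses E. coli, and the second selects exconjugants.
8. Count colonies once they are well grown, usually within a week. Record the count and its ratio to recipient colony-forming units, which allows for differences in inoculum.
9. Restreak three clones on both antibiotics to remove surviving donors. Confirm integration by amplifying both junctions and showing that the empty attachment site is gone.
10. Compare color with the parent and the empty-vector mutant on one batch of agar, since pigment production varies with medium.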